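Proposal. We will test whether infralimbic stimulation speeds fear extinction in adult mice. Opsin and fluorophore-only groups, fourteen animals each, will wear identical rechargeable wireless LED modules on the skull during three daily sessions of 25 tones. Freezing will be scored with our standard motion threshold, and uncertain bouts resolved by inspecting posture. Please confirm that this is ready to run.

Review. One assumption is untested, namely that behaviour remains readable with the apparatus attached. When wearing something pushes animals into a pose shared by two different states, the video may no longer contain the distinction. Giving controls the same equipment merely makes both groups hard to read.

If your mice rest the module on the chamber as their fear subsides, both groups will appear to go on freezing, and a real benefit of stimulation could be missed. I don't know that this module does so. Wireless recording headstages can, however, even in adult males, and probably because of their weight. The mouse holds still, nose down or head canted, with the device on the floor or wall. Inspecting posture reveals the propping but cannot say whether the animal is freezing or resting.

Please add a pilot before the 28 surgeries, since the scant evidence gives no safe weight. Weigh the whole assembly, including cement. Film habituated, unconditioned mice for a complete session with and without it, using a side camera, and compare propping, locomotion and immobility. If the module changes these, repeat with a lighter one or a supported fibre. If ambiguity remains common, don't report freezing from these mice. A device-free cohort could document extinction, but testing stimulation will require hardware that passes.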